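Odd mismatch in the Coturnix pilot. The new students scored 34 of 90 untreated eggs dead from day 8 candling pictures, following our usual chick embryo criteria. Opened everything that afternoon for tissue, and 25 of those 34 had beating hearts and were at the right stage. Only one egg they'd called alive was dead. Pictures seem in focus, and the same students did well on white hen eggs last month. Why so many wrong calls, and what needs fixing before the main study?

The likeliest cause is that blotched quail shells hid the vessels, and your chick criteria turned "can't see anything" into "dead". The errors fit that, with 25 of 34 dead calls wrong against just one of 56 live calls. True mortality was 10 of 90, which is unremarkable. Try scoring the air cell's border instead, since it shows through markings better, staying sharp in living eggs and blurring as dead contents break down.

Timing probably added to the errors. Quail hatch in about 17 days, so by day 8 the embryo is further along than a chick and can look like a dark, featureless mass. Still pictures also lose movement, and light leaking around a small egg on a hen-sized candler can ruin contrast even in perfect focus.

To separate these, review the 25 miscalled pictures beside the nine correctly called dead. Pigment obscuring the view points to the shell, a large shadow with vessels only at its edge to age, and glare or a halo to the lamp. If an experienced scorer gets them right blind, training is the main gap. Check that the border separates the two groups too, as it's unproven in quail.

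Before the main study, I'd make these changes:

- Candle from the blunt end in darkness with a bright, cool LED and a snug opaque collar, rotating the egg to look between blotches.
- Record 10 to 15 seconds of video with exposure locked, to catch movement.
- Add a check on day 5 or 6, so each egg has its own baseline. Blurring that early is inconclusive.
- Score a sharp, smooth border, clear vessels or movement as alive. Require positive evidence of death, such as a blurred border with arrested growth, since missing vessels prove nothing and blood rings may be hidden. Infertile eggs also lack a sharp border. Score anything else doubtful as uncertain and recheck in 24 to 48 hours.

Train the students on the pilot pictures, then have them score a new batch blind and open it, including enough dead eggs to test both kinds of error and agreement between students. If more than about 5% of live embryos are still called dead, try an infrared heart monitor or use opening as your endpoint. Keep scorers blind to treatment too, and confirm deaths by opening, since a treatment that slows growth could otherwise look lethal.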